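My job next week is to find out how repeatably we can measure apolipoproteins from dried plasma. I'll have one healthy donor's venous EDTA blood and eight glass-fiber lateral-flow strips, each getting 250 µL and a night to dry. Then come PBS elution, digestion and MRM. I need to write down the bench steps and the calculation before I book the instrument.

My instinct is to cut tight against the red cells, but those first 5 mm give close to double the protein per area of the next 15. Matching the size of my pieces won't be enough. I'll mark 5 and 20 mm from each red edge and take the 1.5 × 1.7 cm piece between. Whole strips will still read high or low, so I'll assay total protein and scale each response by the eight-strip mean divided by that strip's value. For well-behaved targets, that should remove over half the CV, approaching liquid plasma. I'll tabulate raw and scaled results.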